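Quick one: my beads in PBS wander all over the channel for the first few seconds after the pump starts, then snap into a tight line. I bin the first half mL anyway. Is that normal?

Yes, that's normal. The pump takes a few seconds to take up its slack and pressurize the syringe, tubing and chip. Inertial focusing depends strongly on speed, so the beads wander until the flow gets close to its set rate. A tight line that then stays put means everything is working.

Binning the first half mL is fine as long as the line has formed and the outlet tubing has cleared by then. At 1 mL/min, that gives you 30 seconds, and 30 cm of 0.5 mm bore tubing holds only about 60 µL.

Switch to your collection tubes with the pump still running, and take them away before you stop it, because focusing is also lost as the flow winds down.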